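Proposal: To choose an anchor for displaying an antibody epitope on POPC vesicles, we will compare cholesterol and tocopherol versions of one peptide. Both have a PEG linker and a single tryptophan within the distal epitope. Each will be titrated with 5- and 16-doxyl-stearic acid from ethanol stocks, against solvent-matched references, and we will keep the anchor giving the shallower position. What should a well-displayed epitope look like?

Review: Readers may ask about ethanol altering the fluorescence, but your solvent-matched references account for that.

The weaker link is ranking positions by collisions with something that itself moves. Once a probe's range extends into another region, stronger contact no longer identifies which region holds the target.

For constructs like yours, a well-displayed tryptophan may give no response to 5-doxyl and a clear one to 16-doxyl, whose label probably swings up among the headgroups. Read literally, this sinks the epitope 1–2 nm below its true position, and you could discard the better anchor.

That outcome contains no depth and cannot rank the conjugates. Compare their acrylamide quenching constants and spectra in buffer and on vesicles, with untagged peptide as a control. Good display should leave the constant largely intact and the emission near 350 nm, while burial should cut the constant sharply and shift the peak blue. A red shift is also compatible with good display, because anchoring can uncover a tryptophan that was shielded in aggregates. Finally, show that each conjugate binds, by titrating it into di-8-ANEPPS-labelled vesicles and following the 455/525 nm excitation ratio at 670 nm emission. Choose the anchor that combines clear binding with an accessible tryptophan.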